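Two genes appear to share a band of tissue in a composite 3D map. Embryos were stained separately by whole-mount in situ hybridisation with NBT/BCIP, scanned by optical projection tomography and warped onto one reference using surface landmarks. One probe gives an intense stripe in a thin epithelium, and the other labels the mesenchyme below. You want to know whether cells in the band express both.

The usual approach treats shared voxels as coexpression, but dark precipitate blocks the autofluorescence needed to landmark the epithelium. Its signal then maps inward into the mesenchyme, producing false overlap where you might have predicted a gap. Flag the band as probably artefactual. Repeat the epithelial probe with a peroxidase-linked antibody and fluorescent tyramide, omitting glutaraldehyde, and map again. Limited evidence suggests that this reduces the overlap, although warping still cannot reliably separate touching layers. Decide whether cells express both genes from sections or by double labelling one embryo.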